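Fewer visible organoids might seem to mean fewer progenitors. In cultures of single mammary cells, it can simply mean smaller clones, since wells that look blank often yield colonies when replated. The population with modest growth is undercounted, however many replicate plates are scored.

Likewise, a long-read variant report showing one deletion might seem to identify a carrier. A default depth filter can have rejected a larger deletion on the other chromosome copy, although the reads show it. Each method turns a real case that fails its test into an apparent absence. Please bear this in mind when booking gels.

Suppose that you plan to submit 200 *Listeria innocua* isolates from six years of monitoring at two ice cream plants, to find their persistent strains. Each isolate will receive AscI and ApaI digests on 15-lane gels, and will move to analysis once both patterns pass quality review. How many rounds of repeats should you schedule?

Repeating until everything passes assumes that failures are accidents. When they reflect the specimen itself, each round rejects the same class. Our quality review would act as the depth filter, and isolates left in the queue as the blank wells. You could spend the budget on reruns and still underestimate persistence.

Some entire *L. innocua* clones, including dominant long-term residents, give no usable ApaI pattern despite good AscI results. Unlike a software threshold, this cannot be adjusted away, so we suggest one repeat round, using fresh plugs and a control known to cut with ApaI. If the control fails, we fix the run. If both enzymes fail, we suspect the plug. If only the isolate's ApaI digest fails again, stop, and analyse it under its AscI type plus "ApaI non-typeable".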